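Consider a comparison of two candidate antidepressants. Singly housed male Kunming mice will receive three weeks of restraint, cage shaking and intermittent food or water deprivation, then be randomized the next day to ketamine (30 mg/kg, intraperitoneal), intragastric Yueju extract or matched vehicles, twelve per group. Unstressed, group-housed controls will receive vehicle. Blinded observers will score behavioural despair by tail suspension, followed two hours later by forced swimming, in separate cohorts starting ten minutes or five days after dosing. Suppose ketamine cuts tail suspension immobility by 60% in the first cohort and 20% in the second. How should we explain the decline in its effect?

Let's follow the ketamine from the syringe to the stopwatch. After intraperitoneal injection it reaches the brain within minutes, and in mice its half-life is roughly tens of minutes. Our first tail suspension test therefore falls near peak exposure. By five days, the drug and its metabolites are essentially gone, leaving only whatever lasting changes they triggered.

Now what do we actually record? We count seconds without movement, whatever the reason for moving. At 30 mg/kg, ketamine commonly causes hyperactivity, stereotyped movements and some ataxia in mice during this early window. A blinded observer can score all that as struggling. If vehicle mice are immobile for roughly 180 seconds, the gap between a 60% and a 20% reduction is about 70 seconds of movement. Acute stimulation could readily supply that much. It can't contribute on day five, so it mimics a fading benefit.

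We should also follow the comparator. Vehicle mice have had five days to recover from stress, which could leave less excess immobility to reverse. Continued single housing makes full recovery less likely, and we can check whether their gap from the unstressed controls has narrowed. That may contribute, but it wouldn't make the ten-minute reading any cleaner.

So we shouldn't interpret this as an antidepressant effect losing two thirds of its strength. Most likely, the 60% is substantially inflated by acute psychomotor stimulation, while the 20%, if reliable, better reflects a persistent antidepressant-like effect. Some real waning is possible, but these two numbers can't measure it, and the early one can't fairly rank ketamine against orally absorbed Yueju. The first cohort's swim test, two hours later, is a useful check because stimulation should largely have subsided. To measure durability, we should compare a 24-hour cohort with day five, adding open-field activity at each time point and a less movement-dependent readout such as sucrose preference.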